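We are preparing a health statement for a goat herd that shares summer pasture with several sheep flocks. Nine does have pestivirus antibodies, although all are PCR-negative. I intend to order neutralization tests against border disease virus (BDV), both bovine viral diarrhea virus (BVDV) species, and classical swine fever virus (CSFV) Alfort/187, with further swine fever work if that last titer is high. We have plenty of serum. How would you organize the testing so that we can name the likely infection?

Order genotype 2 CSFV now, without making it conditional on Alfort/187. That strain is genotype 1, which antibodies to a CSFV-related ovine pestivirus can neutralize more weakly than BDV. Your goats could be labeled as BDV cases without ever triggering the follow-up.

Ask the reference laboratory to add Diepholz and Catalonia01, a second BDV strain from your area, and ideally the ovine virus itself. Have all titrations run together and carried to endpoint.

For each doe, retain the best titer per species and divide the winner by the runner-up. Look for ratios of at least four that agree across the herd. Write "probable BDV" only if BDV also beats genotype 2. If genotype 2 stands fourfold above BDV and BVDV, suspect a CSFV-related virus however low Alfort/187 is. That does not establish swine fever, but the veterinary authority must rule it out.

This advice comes from sparse evidence in sheep, and goats may respond differently. Test the conclusion by collecting placentas and samples from weak kids, then sequencing any pestivirus RNA.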